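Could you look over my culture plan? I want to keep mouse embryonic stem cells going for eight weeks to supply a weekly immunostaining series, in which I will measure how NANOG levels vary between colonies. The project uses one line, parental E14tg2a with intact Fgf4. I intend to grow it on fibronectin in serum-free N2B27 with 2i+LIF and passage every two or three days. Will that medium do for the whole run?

Put the cells into serum-free 2i+LIF and keep them there for all eight weeks. Parental E14tg2a cells are routinely maintained this way.

I would answer differently if you were carrying Fgf4-mutant derivatives. Bench experience is that those multiply much more slowly over long periods in this medium, for reasons that are unknown. A workable default for them is to add 10% fetal bovine serum, take it out at least a day before experiments, and put their controls through the same treatment. Your only line has intact Fgf4, so you have no mutant stock to support and no serum exposure to match.

Use N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Freeze a few vials early and count at each passage. Divide the number harvested by the number seeded, and use that fold expansion to work out how many cells to plate for the stock and the next staining. Fix at the same interval after plating each week, and go ahead with the medium you chose.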